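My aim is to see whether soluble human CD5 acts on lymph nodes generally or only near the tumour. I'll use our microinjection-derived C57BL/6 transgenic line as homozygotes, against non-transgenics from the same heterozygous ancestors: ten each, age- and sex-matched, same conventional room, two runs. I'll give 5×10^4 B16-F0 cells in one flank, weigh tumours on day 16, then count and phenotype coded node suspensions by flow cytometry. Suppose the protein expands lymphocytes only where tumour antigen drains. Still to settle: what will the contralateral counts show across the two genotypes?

The contralateral node reports on your question only if it escapes tumour drainage and the genotypes start from a similar baseline. Flank lymph runs mainly to the inguinal and axillary nodes on the same side. Antigen, including any culture serum carried in with the cells, would have to cross over in substantial amounts to expand the opposite nodes. That is unlikely with a well-lateralised, poorly metastatic B16-F0 tumour at day 16, unless it grows across the midline.

Microinjection also puts the transgene at a random site, and homozygosity could expose a disrupted gene. To alter your contralateral counts, that disruption would have to change lymphocyte production, homing or node development appreciably. Most insertions do not, and nothing you describe suggests that this one does. Shared ancestry, background and housing also limit other baseline differences. A single line does leave some uncertainty about attributing an effect to CD5, which giving recombinant protein to non-transgenics could address, but that is no reason to predict a contralateral difference.

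Finally, dissociation, straining and washing lose cells, and fragile activated cells can be lost preferentially. Creating a false difference would require distinctly unequal recovery between genotypes, which is unlikely for largely resting nodes processed together under code. The soluble protein itself will mostly be washed away before staining.

Under your supposition, the contralateral counts should be about the same in transgenics and non-transgenics, both in total and by lymphocyte subset. The transgenic excess should appear in the draining nodes, giving a larger draining-to-contralateral ratio, even though draining nodes may enlarge in both groups. Compare the same anatomical nodes, use absolute counts, and test the genotype-by-side interaction. That pattern would support a local action, whereas a general action would raise counts on both sides.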